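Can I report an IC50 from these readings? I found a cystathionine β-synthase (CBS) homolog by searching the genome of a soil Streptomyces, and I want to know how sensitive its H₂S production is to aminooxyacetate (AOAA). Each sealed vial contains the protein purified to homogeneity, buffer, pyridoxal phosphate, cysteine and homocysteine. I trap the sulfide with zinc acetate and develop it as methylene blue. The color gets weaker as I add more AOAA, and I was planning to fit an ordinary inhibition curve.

Yes, an ordinary inhibition curve is appropriate.

AOAA results need more thought in living bacteria, where apparent CBS homologs are often the cysteine synthases CysK and CysM. Those enzymes remove sulfide by reacting it with O-acetylserine, so inhibiting them while another enzyme makes sulfide can increase release. Your vials hold a single purified protein and no O-acetylserine. That consuming reaction cannot run, and less sulfide means less production.

Proceed as follows.

1. Prepare fresh sulfide standards in your reaction buffer in a fume hood. Trap and develop them exactly like the samples, and read them at 670 nm.
2. Choose an enzyme concentration and incubation time over which sulfide accumulates linearly and stays within the standard curve.
3. Set up replicate AOAA dilutions spanning negligible to nearly complete inhibition. Include solvent controls and blanks without enzyme. Add the highest AOAA concentration to one standard to check that color development is unaffected.
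4. Preincubate every vial for the same time, then start with the substrates. Keep pyridoxal phosphate constant, because free cofactor reacts with AOAA and can shift the apparent potency.
5. Subtract the blanks, convert absorbance to rate, and calculate remaining activity as 100 × treated rate / control rate.
6. Fit activity = bottom + (top − bottom) / (1 + ([AOAA]/IC50)^h), where h is the slope factor. Repeat with an independent protein preparation.

Report the IC50 with its confidence interval, the substrate and cofactor concentrations, and the preincubation time. It describes inhibition of this protein's H₂S production under those conditions, which is what you set out to measure.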